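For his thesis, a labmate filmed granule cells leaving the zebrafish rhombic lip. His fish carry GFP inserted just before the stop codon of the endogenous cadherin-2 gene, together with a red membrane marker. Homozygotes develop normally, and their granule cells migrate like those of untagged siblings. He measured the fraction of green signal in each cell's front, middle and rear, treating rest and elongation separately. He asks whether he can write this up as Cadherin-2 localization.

The GFP sits in the endogenous gene, so the tagged molecules are the cell's ordinary supply of Cadherin-2, made under its own regulation. His full-length fusion is appropriate.

Trouble arises when a cadherin reporter is overexpressed on top of the native protein. Additional intact molecules can arrest migration, and non-adhesive ones that keep the tail can interfere too, probably by competing for catenins. That setting calls for deleting EC2–EC4 and replacing the tail with the fluorophore. His fish have no added pool, and making those deletions at the locus would destroy the function that the neurons need.

A tag can itself impair a protein, but healthy homozygotes and normal migration address that concern. His membrane marker lets him distinguish surface clusters from internal signal, and separating the phases preserves any shift during elongation.

He should write up the analysis as it stands, stating the insertion site and the numbers of cells and embryos. Endogenous tagging is the preferred way to quantify native localization.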